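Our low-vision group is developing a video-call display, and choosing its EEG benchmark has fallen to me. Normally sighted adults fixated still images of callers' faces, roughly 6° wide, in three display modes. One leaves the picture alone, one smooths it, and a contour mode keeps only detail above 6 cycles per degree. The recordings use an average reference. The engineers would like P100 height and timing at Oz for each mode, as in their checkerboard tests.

Contour mode makes these small, central high-pass faces. At Oz, and at O1 and O2 as well, such images may evoke a trough just when I expect the P100. A maximum finder could then report a boundary value or a later rebound, and we would wrongly call that mode weak or slow.

I will base the benchmark on PO7 and PO8 for all modes. The evidence is inconsistent across setups, so I first need traces from those five electrodes and maps near 100 ms for each mode. Merging modes could bury a reversal. Only electrodes with a positive peak in all three will count.

One search range must enclose every mode's peak with a margin, so I will try 60 to 140 ms and go later if necessary. For each viewer, mode and electrode, I will log the tallest local maximum, check that it falls before the N170, and mark missing peaks. Then I will test mode and hemisphere within viewers.

Contour mode could come out early or late, large or small. Residual overlap means that timing alone cannot rank processing speed.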